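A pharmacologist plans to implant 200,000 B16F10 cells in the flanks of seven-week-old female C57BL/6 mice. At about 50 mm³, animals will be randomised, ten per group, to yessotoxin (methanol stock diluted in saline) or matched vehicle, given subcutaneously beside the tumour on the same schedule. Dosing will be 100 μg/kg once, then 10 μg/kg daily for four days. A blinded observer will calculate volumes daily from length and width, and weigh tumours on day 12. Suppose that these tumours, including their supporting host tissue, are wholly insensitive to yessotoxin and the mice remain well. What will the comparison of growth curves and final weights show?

Calliper volumetry works best on firm, discrete, roughly ellipsoidal masses under thin skin. It assumes that depth follows width and that everything between the jaws is tumour. B16F10 forms a visible, pigmented nodule that fits these assumptions reasonably well, although it becomes soft and necrotic as it enlarges. That adds error to volumes and weights, but equally in both groups.

Injections beside the tumour could blur its edge, and needle injury or methanol could alter growth. At 50 mm³ a tumour is only about 4.5 mm across, so an extra half millimetre in each dimension would add roughly a third to its calculated volume. However, both groups receive the same solvent, volume and schedule, so these effects shift both curves together. A false difference would require a local reaction specific to yessotoxin. With the tumour and its supporting host tissue insensitive and the mice well, there is little basis for expecting one, and excised weights would largely bypass any skin swelling.

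The two growth curves should therefore rise steeply together and overlap within ordinary animal-to-animal scatter, both during and after dosing. Day 12 weights should likewise show no systematic difference, with a treated-to-vehicle ratio near one. Some fast-growing tumours may reach humane size limits earlier, but with equal likelihood in either group. The experiment should correctly show no antitumour effect of this regimen.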